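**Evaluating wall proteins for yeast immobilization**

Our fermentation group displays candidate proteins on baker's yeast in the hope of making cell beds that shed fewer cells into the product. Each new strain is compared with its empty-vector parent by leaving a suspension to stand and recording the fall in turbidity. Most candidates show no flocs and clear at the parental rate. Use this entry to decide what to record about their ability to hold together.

Cells in a bed are packed, but these readings came from suspensions. A protein that needs close contact could restrain shedding without ever producing flocs, so measure release from a pellet as well.

1. Adjust late exponential cultures to OD600 0.5 in medium, so that loads match.
2. Centrifuge 5 mL in identical 15 mL tubes at 3,200 × g for 5 minutes at 4 °C to impose contact.
3. Move the tubes, with liquid retained and pellets unbroken, to a 33 rpm roller at room temperature. Mixing first would destroy what you are measuring.
4. Read the upper liquid's OD600 at 0, 30, 45, 60, 90 and 120 minutes, since escaping cells cloud it.
5. Finish by resuspending and checking total OD, because unequal growth or lysis can imitate retention.
6. Compare areas under the curves from at least three independent runs. Smaller areas indicate resistance to dispersal, which you should record separately from settling.

These conditions rest on limited bacterial evidence. For yeast, first tune the spin and timing until the parent's release spans several readings.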